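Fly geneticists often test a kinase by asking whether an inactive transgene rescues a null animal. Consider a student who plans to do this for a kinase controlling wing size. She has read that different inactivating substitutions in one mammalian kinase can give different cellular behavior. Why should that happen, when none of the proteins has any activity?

Compare two inactive substitutions with wild type at equal protein abundance, because one failed rescue cannot establish a need for catalysis. In mammalian PKCα, where the effect is known, inactive D463N binds ATP much more weakly than inactive D463H. It probably holds too little to maintain a partner-binding shape, although the side chains might affect shape or binding directly. Findings differ among laboratories, and for a fly kinase they are a reason to check. The student should build both transgenes and rely chiefly on the one regulated like the normal protein.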